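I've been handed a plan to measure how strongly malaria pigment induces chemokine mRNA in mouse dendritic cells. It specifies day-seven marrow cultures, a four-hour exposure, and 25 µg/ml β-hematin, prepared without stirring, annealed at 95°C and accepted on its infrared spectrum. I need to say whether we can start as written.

Everything here defines what the stimulus is made of and what it weighs, but nothing defines its pieces. With an insoluble material, growth conditions decide how much surface a given weight offers, and cells may respond accordingly.

An unstirred, hot synthesis favours aggregates of crystallites near 0.1 µm, well below the parasite's 0.5–1 µm, and the identifying bands won't tell me. In a mouse macrophage line, such material induces more chemokine mRNA than parasite-sized crystals and lifts IFNγ-induced nitric oxide about threefold instead of twofold. Surface area is the probable reason. I suspect dendritic cells would also respond more, in which case I'd be describing our recipe and calling it malaria.

I won't approve it yet. Nanocrystals can exaggerate the activity of properly sized ones, while natural pigment, which carries lipids, can beat acid-precipitated material, so no correction factor is safe. I'll specify 30 minutes of stirred dissolution, stirred dropwise acidification over 20 minutes, and 18 undisturbed hours at 70°C. Each batch must show 0.8–1.0 µm crystals under the scanning electron microscope and sharp diffraction peaks. Our first dendritic cell plate will compare a passing batch with natural pigment at equal heme doses.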